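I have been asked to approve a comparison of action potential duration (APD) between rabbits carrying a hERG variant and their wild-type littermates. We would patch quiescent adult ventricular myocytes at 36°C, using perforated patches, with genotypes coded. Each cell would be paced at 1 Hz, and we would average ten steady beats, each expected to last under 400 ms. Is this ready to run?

Rundown from washing out the cytoplasm is the obvious objection, but perforated patches largely prevent that.

I am more interested in the fact that every cell gets a stimulus. A measuring aid can displace the behaviour it is meant to reveal, as when fluorescent probes for an endosomal lipid tie it up and scatter the cell's recycling compartment. In spontaneously beating stem-cell-derived clusters, pacing can conceal an APD difference, probably by cutting short a late-diastolic drift that differs between genotypes.

That requires a beat which the cell would otherwise have started itself. Adult ventricular myocytes rest at a steady voltage until excited, in the animal as in the dish, so there is no spontaneous take-off to pre-empt. A one-second cycle also leaves ample recovery time for the longest responses expected.

Pacing is the right comparison here, and I will approve the plan: stimulate at 1 Hz, let APD settle, and average the ten beats.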